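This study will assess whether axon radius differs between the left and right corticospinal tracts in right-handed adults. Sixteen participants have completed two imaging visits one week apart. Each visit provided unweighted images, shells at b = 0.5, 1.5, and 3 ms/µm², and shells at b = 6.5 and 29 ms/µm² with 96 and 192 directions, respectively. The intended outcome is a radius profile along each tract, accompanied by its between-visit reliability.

Because two densely sampled shells lie above b = 6 in a largely coherent tract, radius can be derived from both the spherical mean (SM) and the spherical variance (SV). A single axonal compartment requires the same answer from each. Both can be reliable across visits while differing systematically, so their agreement will govern how any asymmetry is interpreted.

1. Each strong shell will be expanded in spherical harmonics through order six by Rician maximum likelihood. SM and SV will be the zeroth- and second-order coefficient norms relative to the unweighted signal.

2. Features will be pooled by segment to reach an SNR of approximately 100 or more. Segments with crossings or strong dispersion will be excluded. Cylinder simulations with matched noise will quantify spurious disagreement from inflated SV.

3. A standard-model fit to the three lower shells will provide the intra-axonal parallel diffusivity, D∥.

4. We will define y = √b·SM for one estimator and y = b^(3/2)·SV/(2bD∥ − 3) for the other. Radii will follow from r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with shells in ascending order and κ = 7γ²G²δ/(48D₀). The symbols γ, G, and δ denote the gyromagnetic ratio, gradient amplitude, and pulse duration, and D₀ will be 2.5 µm²/ms. We will verify δ ≫ r²/D₀ and assume extracellular signal is negligible.

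5. The principal model check will comprise paired SM–SV tests per segment and, for each participant's profiles, Lin's concordance and its ratio to Pearson correlation. Passing will require no systematic offset and between-estimator agreement close to between-visit agreement.

6. Sensitivity analyses will vary D₀ and the more influential D∥ within physiological limits and relate any discrepancy to fiber dispersion.

Should disagreement persist, hemispheric differences will be reported for both estimators as effective MR radii, without attribution solely to axons. SV will not be treated as free of glia. It suppresses somas, but thick, imperfectly isotropic processes can increase both radii, ordinarily with the greater effect on SM. This cause will be presented as a hypothesis because glial relaxation and exchange rates are poorly known. A pass will be described as consistent with the model, without claiming proof of specificity.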